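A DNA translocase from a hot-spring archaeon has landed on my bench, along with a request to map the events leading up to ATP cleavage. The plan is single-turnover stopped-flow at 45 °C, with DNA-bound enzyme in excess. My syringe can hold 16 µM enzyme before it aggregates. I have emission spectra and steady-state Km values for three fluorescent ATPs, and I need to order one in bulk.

Neither the spectra nor Km can settle this order. I need to know which diphosphate stays bound, because released product dims. When release quickly follows a rate-limiting conformational change, that dimming can erase or even reverse the change's small rise.

I will buy a little of each diphosphate first and measure binding to enzyme-DNA at 45 °C. Fitting kobs = kon[diphosphate] + koff gives Kd = koff/kon, and displacement with plain ADP checks koff.

Equal-volume mixing leaves me only 8 µM enzyme, so the retained fraction is about 8/(8 + Kd). A Kd of 1 µM would keep nearly 90%, whereas 30 µM would keep about a fifth. A fast off-rate is fine if rebinding keeps up.

The bulk order goes to the best retainer whose triphosphate is cleaved and binds several times faster than the following step. I will run it at 1.5 µM with saturating DNA.

I also need ATPγS with that label, since a change that limits cleavage shares its rate. If the slow phase remains while this analog is verifiably uncleaved, I have support for putting the change first.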